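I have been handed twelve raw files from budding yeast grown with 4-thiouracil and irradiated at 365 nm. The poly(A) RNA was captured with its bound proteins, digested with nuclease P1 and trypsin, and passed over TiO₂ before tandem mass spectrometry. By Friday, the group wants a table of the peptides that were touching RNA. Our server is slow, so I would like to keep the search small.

The pairing of P1 with TiO₂ catches my eye. P1 leaves 5′-monophosphates, suggesting +306.0253 Da, yet the commonest adduct in such preparations can have two phosphates: 4-thio-UMP − H₂S + HPO₃, +385.9916 Da. However small my search, I will enter both as cleavable modifications on any residue, or I could silently lose my biggest group of matches. The heavier form stays dominant after protein phosphatase treatment, which points to the nucleotide holding that second phosphate. Evidence for its prevalence is narrow, so I will count both forms in our files.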